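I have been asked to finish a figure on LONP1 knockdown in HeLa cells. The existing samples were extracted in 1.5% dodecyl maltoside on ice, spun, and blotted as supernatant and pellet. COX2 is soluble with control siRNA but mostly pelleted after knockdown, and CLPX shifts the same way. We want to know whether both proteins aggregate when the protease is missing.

My first instinct is to repeat the blot and add error bars. But that would only reproduce an ambiguous pellet. COX2 spans a membrane, and after gentle extraction it can sediment in material that is easily dispersed. CLPX, a matrix protein, could be firmly aggregated in the same tube, so it cannot vouch for COX2. Nor can the control, since knockdown might change how well membranes dissolve.

What I need is fresh lysate, divided before the spin, with one portion sonicated in the detergent. I'll begin with eight 5-second pulses on ice, then centrifuge both portions at 20,000 × g for 15 minutes in the cold. Washed pellets go back to their starting volume in 8 M urea with 1% SDS, and equal loads give me pellet/(pellet + supernatant).

Could I destroy real aggregates? I'll check that CLPX stays down while SOD2 and VDAC are extracted, and show both treatments.

If excess COX2 remains pelleted, I can argue for aggregation. If it is released, my legend will say "detergent-insoluble but sonication-sensitive", with no claim about folding.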